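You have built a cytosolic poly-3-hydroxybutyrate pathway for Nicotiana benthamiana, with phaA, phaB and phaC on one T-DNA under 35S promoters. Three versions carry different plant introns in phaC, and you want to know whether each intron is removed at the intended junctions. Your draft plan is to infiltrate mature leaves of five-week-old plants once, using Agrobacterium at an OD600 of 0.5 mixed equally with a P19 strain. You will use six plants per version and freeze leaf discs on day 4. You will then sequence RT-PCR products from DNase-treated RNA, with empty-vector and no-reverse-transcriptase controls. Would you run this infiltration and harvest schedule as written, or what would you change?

What we will read is the sequence across each exon junction in phaC cDNA, and that is very nearly the thing we want to know. The infiltration only has to supply enough plant-made transcript to amplify. It does not have to give matched expression between versions or any measurable polymer.

The pathway could burden the tissue, since it draws on cytosolic acetyl-CoA, and that might matter for stable plants or a long production experiment. Here we need only RNA from mature leaves after four days, and even reduced expression would leave plenty for RT-PCR. An OD600 of 0.5 with P19 is ordinary for five-week-old plants, and day 4 falls within the usual window of strong expression. We gain little from an earlier harvest or a second infiltration.

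Could we amplify something other than plant transcript? Residual T-DNA would look like an unspliced product, but the DNase treatment and no-reverse-transcriptase control cover that, while the empty vector exposes unrelated amplicons. Agrobacterium can transcribe weakly from 35S, and its RNA would escape those controls. However, the bacteria cannot remove these introns, so they could add an unspliced band but could not create a correctly joined one. That would complicate a claim about percentage splicing, which we are not making.

Strong expression might also leave some precursor unprocessed, and decay of faulty transcripts could make them look rarer than they are. Again, these mainly affect proportions. A substantial cryptic splice product would show up as a different size or sequence, and six plants per version is ample to see whether the junction is reproducible.

We should run the infiltration and day 4 harvest as written, with the controls already planned. I am confident this schedule will show whether each intron is removed at its intended junctions.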